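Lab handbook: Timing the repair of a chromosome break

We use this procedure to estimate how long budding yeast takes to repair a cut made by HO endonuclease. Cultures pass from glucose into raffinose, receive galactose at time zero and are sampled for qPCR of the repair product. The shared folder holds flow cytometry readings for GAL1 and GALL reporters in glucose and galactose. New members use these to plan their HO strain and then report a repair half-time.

A hasty half-time can count breaks made before time zero as fast repair.

1. Start with full-length GAL1. GALL, although about 50-fold weaker induced, leaks more in raffinose, probably because truncation breaks the Gal4 site pair needed for full Gal80 repression.
2. Measure stable, single-copy reporters in raffinose, because glucose and degrons hide leak.
3. Subtract medium-matched autofluorescence, then divide by corrected, fully induced GAL1 signal to rank leak on one scale.
4. Assay repair product at time zero and in a final uninduced sample, because fluorescence misses rare cuts.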